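A nanobody reaching into a receptor's pocket can grip the drug lodged there as well as the receptor. Leave the drug out when staining cells, and this small antibody fragment may bind too weakly to register. As with many simplified screens, a good candidate is lost because something it relies on was omitted.

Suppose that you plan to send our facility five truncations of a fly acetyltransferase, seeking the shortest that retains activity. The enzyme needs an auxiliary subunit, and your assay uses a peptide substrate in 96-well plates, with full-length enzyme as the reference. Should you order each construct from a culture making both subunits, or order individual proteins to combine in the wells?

Ordering individual proteins means that each fragment is made without its natural companion. Missing contacts can leave a capable protein looking useless. Your auxiliary subunit stands where the drug does in the stain, and the threatened loss is your shortest working construct.

The remedies differ, however. The drug can simply go into the staining buffer, whereas a subunit may have to be present during synthesis, probably to prevent aggregation. A truncation that works when co-expressed can be inactive after mixing, even while it binds its partner and the full-length reference reconstitutes normally. Whether your acetyltransferase behaves this way needs a direct comparison.

We recommend ordering all six constructs co-expressed, tagged at the end you are leaving intact. We will capture the complexes and remove aggregates by gel filtration. Assay equal amounts of enzyme with saturating auxiliary subunit, and switch to mixing only for constructs that give matching results by both routes.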